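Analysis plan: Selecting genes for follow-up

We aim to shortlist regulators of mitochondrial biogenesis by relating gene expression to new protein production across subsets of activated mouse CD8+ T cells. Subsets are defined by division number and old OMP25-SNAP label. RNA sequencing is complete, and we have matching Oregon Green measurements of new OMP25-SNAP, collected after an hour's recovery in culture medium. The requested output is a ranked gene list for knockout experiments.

Ranking will wait until production has been remeasured without the recovery hour. At 37°C, autophagy removes green signal unevenly, fastest in subsets with little old label. The existing values could therefore promote clearance genes as apparent suppressors of biogenesis, and no shared correction factor can repair them.

Matched cultures will receive Oregon Green (5 µM, 30 minutes, 37°C), two or three cold washes, and immediate acquisition from ice. Because free dye may persist, acceptance requires clear separation from tag-negative and freshly blocked cells. Companion aliquots will go directly into warm medium containing vehicle or 20 nM bafilomycin A for readings at 30, 60 and 120 minutes.

For every subset, S(t) will equal median green fluorescence less the contemporaneous tag-negative median. Genes will be ranked against S(0). A separate ranking will use retention, S(t)/S(0), with bafilomycin-sensitive loss interpreted as clearance. Genes associated only with delayed fluorescence will not enter the biogenesis shortlist.

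S(0) still includes earlier turnover and represents a single reporter, so candidates will need independent confirmation.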